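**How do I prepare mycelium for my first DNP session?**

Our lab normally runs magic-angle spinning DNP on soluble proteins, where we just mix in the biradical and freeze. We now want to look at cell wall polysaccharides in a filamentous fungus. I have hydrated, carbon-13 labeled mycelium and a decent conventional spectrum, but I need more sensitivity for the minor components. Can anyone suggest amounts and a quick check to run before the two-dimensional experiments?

**Best answer**

The big change from your protein routine is that you need to grind the mycelium in the radical solution. A dissolved protein is already surrounded by radical. Wall polymers are packed closely and are partly hydrophobic, which probably keeps the radical at a distance even when the sample looks soaked through. Mixing alone can leave you with the same signal whether the microwaves are on or off, and mixing for longer will not rescue it.

1. Make up fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume.
2. Put about 5 mg of washed, moist mycelium in a small mortar and add 50 µL.
3. Grind thoroughly for 10–15 minutes. Use a timer, because a quick mash is no substitute.
4. Transfer about 3 mg of the wet paste to a 3.2 mm sapphire rotor and cool it to about 100 K.
5. Take two carbon cross-polarization spectra that differ only in whether the microwaves are on. Calculate ε = I(on)/I(off) for the anomeric carbons at 99–105 ppm. Don't judge by glycerol, which can be enhanced when the wall is not.
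6. Measure the buildup time on those same peaks.

You are in good shape if ε is around 30 and buildup takes 3–5 seconds. That gain cuts noise-limited averaging about 900-fold, so confirm it before queuing your 2D runs. If the wall value is low, particularly with slow buildup or strongly enhanced solvent, go back to the mortar. If the solvent shows no gain either, check your stock and microwave delivery.

The evidence behind this recipe is narrow, so let your own readings refine the grinding time. Fresh cells might chemically reduce the radical, in which case wash well and grind cold before you think of stopping early. If you worry about damaging the wall, compare a conventional spectrum of ground material with the one you already have.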